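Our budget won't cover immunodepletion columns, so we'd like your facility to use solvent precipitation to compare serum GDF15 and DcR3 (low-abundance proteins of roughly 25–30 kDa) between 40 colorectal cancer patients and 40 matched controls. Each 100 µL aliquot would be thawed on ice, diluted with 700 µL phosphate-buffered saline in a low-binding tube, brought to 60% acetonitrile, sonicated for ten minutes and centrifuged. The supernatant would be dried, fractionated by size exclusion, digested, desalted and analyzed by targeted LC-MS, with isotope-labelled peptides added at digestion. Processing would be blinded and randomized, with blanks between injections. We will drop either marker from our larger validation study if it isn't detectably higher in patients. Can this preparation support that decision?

Dropping a marker on a negative result requires that the protein survive preparation, that enough remain to quantify, and that recovery be similar between groups. Blinding, randomization and blanks address handling bias and carryover. The labelled peptides correct for losses and ion suppression from digestion onward, but reveal nothing about earlier steps. Survival through precipitation is therefore assumed.

Acetonitrile removes proteins according to solubility, regardless of abundance. At 60%, it precipitates most serum proteins along with albumin, leaving mainly peptides and some small proteins. Folded proteins of 25–30 kDa cannot be counted on to remain dissolved. Mature GDF15 is a disulfide-linked dimer, so without prior reduction it will not behave as its smaller subunits, and DcR3 is a glycoprotein of at least comparable size.

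The eightfold dilution might appear to help by reducing entrapment in the pellet. However, the diluent is saline at near-neutral pH, and salt screens charge repulsion and promotes protein precipitation in organic solvent. Sonication may loosen binding to carriers, but cannot keep an insoluble protein dissolved. There is thus a substantial risk that both targets will be discarded in the pellet, beyond the reach of later fractionation.

Abundance leaves little room for such loss. At an illustrative 1 ng/mL, 100 µL of serum contains 100 pg, or about 4 fmol of a 25 kDa protein. If 5% survived precipitation, drying and size exclusion, about 0.2 fmol would remain before digestion and injection losses, plausibly at or below the quantification limit. The labelled peptides could meanwhile give excellent signals, making the assay look healthy while a real difference between patients and controls went unseen.

Intact proteins spiked into serum could measure this loss, but would not remedy it. Sandwich immunoassays are available for both targets, need no depletion, and would take about two or three plates per marker for 80 samples in duplicate. They are likely to cost less than 80 fractionations and LC-MS runs.

This preparation cannot support the decision to drop either marker. Both should instead be measured by ELISA in unprecipitated serum, after confirming spike recovery and quantification at endogenous levels in a few patient and control samples.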